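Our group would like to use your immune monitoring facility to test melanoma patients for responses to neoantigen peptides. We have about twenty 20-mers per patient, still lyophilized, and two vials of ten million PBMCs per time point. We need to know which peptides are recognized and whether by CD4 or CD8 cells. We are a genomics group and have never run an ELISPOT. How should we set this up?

We'd expand the cells with your peptides, identify hits by IFN-gamma ELISPOT, then assign CD4 or CD8 by flow cytometry. Neoantigen responses are often too rare to detect directly.

1. Send the peptides still lyophilized, with quantities and purities (ideally above 90%), and ship the PBMCs in a nitrogen dry shipper. We'd dissolve each peptide in DMSO at 10 to 20 mg/ml.
2. We'd thaw one vial per time point, expecting six to eight million cells, and culture for 12 days with two pools of ten peptides, adding IL-2 from day three.
3. After a rest without cytokines, we'd test each peptide at 5 µg/ml in triplicate, using 50,000 cells per well alongside DMSO and PHA controls.
4. Remaining cultured cells would be restimulated with each hit and stained for CD4, CD8, IFN-gamma and TNF.
5. The second vial would be kept for confirmation against the corresponding wild-type peptides.

Expansion shows recognition but distorts frequencies. If you expect strong responses, such as after vaccination, direct ELISPOT at 200,000 cells per well is better for comparing time points. There, one anti-CD8 Dynabead separation can supply both subsets from the same cells, since CD8 cells respond while still on the beads and the unbound fraction serves for CD4. We'd first check this with your 20-mers and titrate each fraction, as CD8 cells may need about tenfold more peptide.

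Because 20-mers favor CD4 responses, please also send HLA types and predicted class I epitopes, so that we can choose short peptides to catch CD8 responses. We suggest starting with two patients, using their least precious time points.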